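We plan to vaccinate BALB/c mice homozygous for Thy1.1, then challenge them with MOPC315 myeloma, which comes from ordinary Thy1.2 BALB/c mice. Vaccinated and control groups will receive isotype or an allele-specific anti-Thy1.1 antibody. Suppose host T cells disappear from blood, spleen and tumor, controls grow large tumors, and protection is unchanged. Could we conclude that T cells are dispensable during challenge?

Best answer: Most readers will suspect incomplete depletion, but your supposed tissue counts cover that.

A subtler issue is that you are removing cells by one marker, and markers often extend to populations nobody intended. CD115, commonly taken to mean macrophage, also picks out apparent dendritic cells in the mouse abdominal cavity. When the extra population is the tumor, a depleting antibody can suppress it and conceal lost immunity. That probably happens with anti-CD4 and MOPC315, which reportedly expresses CD4, and it is why challenge cells normally need staining first.

However, the tumor has to be able to make the target. Yours has no Thy1.1 allele, so whichever lineage genes it switches on, it cannot display what this antibody recognises. Run the depletion as planned, and read unchanged protection in the usual way, as evidence that T cells are not required during challenge.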